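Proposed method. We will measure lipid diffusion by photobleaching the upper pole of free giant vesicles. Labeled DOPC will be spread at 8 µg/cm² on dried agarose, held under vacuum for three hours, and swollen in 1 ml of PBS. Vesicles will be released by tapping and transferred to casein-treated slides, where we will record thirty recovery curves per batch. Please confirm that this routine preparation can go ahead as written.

Review. I would make approval conditional on a short test of the release step. It assumes that whatever grows on the support will leave as individual units. That is reasonable for well-spaced, loosely held objects, but a medium that makes them grow crowded and anchored can turn the same step into a source of clumps.

On polyvinyl alcohol, physiological salt has this effect on DOPC. The separate spheres seen in low salt give way to packed hemispheres, which tapping removes in dense clusters. Because the mechanism is uncertain, I cannot say that agarose will match, but PBS and a generous lipid load make it plausible. The project would lose usable vesicles, and a bleach spot spanning two touching membranes could give a misleading diffusion coefficient.

The remedy on polyvinyl alcohol is to grow fewer vesicles and lift them with gentle flow, and it should be tried here. Prepare two chambers at about 1.3 µg/cm². After an hour of swelling, focus on the film and then a few micrometers higher to distinguish domes from spheres. Tap one chamber. Protect the other from knocks and gently pipette 200 µl up and down just above its surface. Leave out sonication, which is likely to introduce tubules and debris. After transfer with cut tips, tally single, clustered and defective vesicles, and write sparse loading with pipette harvesting into the proposal if it supplies more intact singles.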